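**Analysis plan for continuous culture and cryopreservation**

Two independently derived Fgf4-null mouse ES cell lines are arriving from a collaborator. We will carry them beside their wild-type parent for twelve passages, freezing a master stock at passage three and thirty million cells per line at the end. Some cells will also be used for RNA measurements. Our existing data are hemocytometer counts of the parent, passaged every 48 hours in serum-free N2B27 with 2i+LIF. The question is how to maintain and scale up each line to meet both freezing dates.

Ordinarily we would put every line on the parental medium and timetable, but that could leave the final mutant stocks far short. Although FGF4 is considered dispensable for self-renewal and MEK is already inhibited, Fgf4-null cells may multiply much more slowly when kept long term in serum-free 2i+LIF. Reaching passage three on time would not guarantee reaching passage twelve.

1. **We will give the mutants serum on arrival.** This is the main safeguard. They will be plated on fibronectin in N2B27 containing 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The wild-type stock will stay in its present medium.

2. **RNA samples will spend at least one day without serum before the experiment.** Serum brings signals of its own. A wild-type control will undergo the same exposure and withdrawal, so that culture history is not mistaken for genotype.

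3. **Counts will determine dilution.** The ratio of recovered to plated cells, F, sets the thinnest permitted split at 1:F. For a 48-hour passage, doubling time in hours is 48 × ln(2)/ln(F). We will not presume that serum fully restores growth.

4. **The latest counts will determine scale-up.** Three passages before the last freeze, each line will be seeded with at least thirty million divided by F^3 cells.

5. **Growth will be followed to the end.** Each passage adds ln(F)/ln(2) to a plot of cumulative population doublings against days. A flattening curve will prompt paired cultures of both mutants, with and without serum, before we blame either clone.

Should serum become unacceptable for this work, we will freeze early, minimize time without it and retain a serum-fed reserve. We would then allow for much smaller harvests, denser replating and longer passages. Whether added FGF4 restores growth in 2i would need its own test.

These precautions derive from an unquantified observation in one laboratory, and the cause is unresolved. Our own curves will therefore decide the final freezing date.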